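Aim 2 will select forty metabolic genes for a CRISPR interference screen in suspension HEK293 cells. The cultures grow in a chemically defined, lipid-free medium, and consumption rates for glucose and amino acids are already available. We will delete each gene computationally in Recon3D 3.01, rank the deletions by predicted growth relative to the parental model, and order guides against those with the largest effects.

The absence of lipid matters for this particular release. Its biomass phospholipids require the generic acyl groups Rtotal, Rtotal2 and Rtotal3, none of which it can synthesise. With sinks closed, parental growth is zero and every deletion ratio is undefined. With default sinks, free triglyceride supplies the chains, so fatty acid synthesis genes may look less important than they are.

Before any deletions, we will close sinks and demands, limit uptake to the medium and oxygen, and retain default secretion bounds. We will then insert three cytosolic reactions:

- Stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

Temporary demands will test each donor, particularly the octadecadienoyl isomer, since human cells cannot make linoleate. Ranking will begin once the model produces phospholipids, grows, and generates neither ATP nor carbon with all uptake shut.

Because losing any one donor disables the pool, hits that act through it will be flagged as dependent on our assumed composition. The screen itself must establish whether they are real.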